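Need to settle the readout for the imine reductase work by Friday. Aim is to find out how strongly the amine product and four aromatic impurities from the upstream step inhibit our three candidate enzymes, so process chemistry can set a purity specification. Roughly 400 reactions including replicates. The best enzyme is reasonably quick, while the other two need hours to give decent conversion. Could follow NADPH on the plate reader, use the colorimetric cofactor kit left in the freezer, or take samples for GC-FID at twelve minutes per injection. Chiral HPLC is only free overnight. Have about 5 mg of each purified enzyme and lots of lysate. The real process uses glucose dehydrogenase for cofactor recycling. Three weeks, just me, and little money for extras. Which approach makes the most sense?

I'd use GC-FID, with glucose dehydrogenase recycling as in the process. It separates product from impurities, suits the slow enzymes, and gives numbers that process chemistry can use. Four hundred injections take 80 hours, or roughly a week with standards and reruns, provided you have an autosampler.

Following NADPH means leaving out recycling, and over hours, background oxidation can rival the slow enzymes' rates. The aromatics may also absorb at 340 nm or quench NADPH fluorescence. Inhibition shrinks an already small slope, so even an assay that gives a good Km could give negative rates after blank subtraction. Skip the kit, which adds steps and still only measures cofactor.

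Spend the first few days checking peak separation, extraction recovery and time courses. Start with 200 µL reactions at process pH, temperature, cosolvent and substrate loading, with 0.5–1 mM NADP+, excess glucose and enough GDH that doubling it doesn't change the rate. Stop at 10–20% conversion, basify with NaOH, and extract into MTBE containing an internal standard. Budget about 25 µg of enzyme per reaction, which leaves a third for setup and repeats. If the slow enzymes need more, use lysate with an empty-vector control.

In week two, screen each impurity at two concentrations, including one above the worst plausible carryover, and run full curves only on those that inhibit. Check those against GDH alone too, since inhibited recycling would look like inhibited reductase.

The amine product needs different handling, because a little new product is hard to measure against a large spike. Use initial NADPH rates on the plate reader without GDH for the quick enzyme. For the slow pair, follow substrate loss by GC at somewhat higher conversion, against matched time-zero samples. If you have no autosampler, move the quick enzyme's impurity screen to the plate reader as well, absorbance permitting. Check that inhibited slopes clearly exceed those of enzyme-free blanks with the same inhibitor concentration, and use GC wherever they don't.

Keep week three for testing the impurities together at the proposed limits, running to full conversion, with overnight chiral HPLC to check ee. Base those limits on the rate loss the process can tolerate, perhaps 10%, since an IC50 would be far too permissive.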